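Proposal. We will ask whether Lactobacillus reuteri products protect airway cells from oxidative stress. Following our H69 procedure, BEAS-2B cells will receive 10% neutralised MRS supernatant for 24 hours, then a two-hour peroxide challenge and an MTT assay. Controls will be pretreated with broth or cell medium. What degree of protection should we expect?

Review. The pretreatment strength is borrowed from another line. A treatment that overtaxes its recipients ends up measuring its own harm. Fly researchers face this with a neuron-silencing protein that also injures axons, especially at high levels, and could thereby hide their growth.

Your broth could similarly bury any benefit. I expect lower readings than with medium pretreatment, inviting the false conclusion that the bacteria worsen oxidative injury. The broth control will be too damaged to correct this.

MRS by itself can cost BEAS-2B half its MTT signal at about 3% in a day, although H69 requires about 33%. Please first titrate pH-matched broth without peroxide, from 4% to 0.0625% in twofold steps. Test protection only at concentrations that preserve about 90% viability, and be prepared to work well below 1%.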